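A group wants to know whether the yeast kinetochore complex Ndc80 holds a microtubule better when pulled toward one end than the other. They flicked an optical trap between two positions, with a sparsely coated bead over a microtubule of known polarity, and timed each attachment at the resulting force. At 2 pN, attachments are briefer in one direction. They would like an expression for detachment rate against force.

A bond's survival obeys dS/dt = −kS. Treating inverse plateau lifetime as k(F) assumes that k depends only on present force. But each attachment first endured loading at perhaps thousands of pN/s, which may change how it breaks and create an asymmetry that gentle loading lacks. Evidence for this is limited to one dynein fragment, so test Ndc80 directly.

Let force rise slowly from zero at r(F) = dF/dt. The chain rule gives r dS/dF = −kS. Since the rupture-force density is p = −dS/dF,

k(F) = r(F)p(F)/S(F).

To obtain these quantities, fix the trap and sweep the stage both ways, with stiffness times speed near 5–6 pN/s. S is the fraction surviving to F, counted from zero, so exclude attachments formed before the bead recenters. Compliance lowers r, so measure it from line fits to the 200 ms before each rupture.

Calculate k(F) for each direction, bootstrap intervals, and overlay the flick rates from the same preparation. Agreement supports the original lifetimes. Disagreement means the asymmetry must be reported as protocol dependent.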